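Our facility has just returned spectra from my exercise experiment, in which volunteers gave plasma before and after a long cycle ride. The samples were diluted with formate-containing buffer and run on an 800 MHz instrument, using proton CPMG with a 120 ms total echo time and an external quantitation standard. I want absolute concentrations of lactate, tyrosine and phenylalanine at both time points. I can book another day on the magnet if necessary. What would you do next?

A table made straight from the integrals would understate concentrations and could mistake altered protein binding for altered metabolism. CPMG discards bound signal, but fast exchange leaves a matching increase in linewidth, from which you can estimate the loss.

1. Use your magnet day to calibrate. The factor 1 + 0.567 × broadening belongs to 600 MHz and 80 ms. At your settings, titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate.
2. Record well-shimmed protein-free metabolite standards with formate, matching your buffer, temperature and apodization.
3. Fit half-height widths in Hz throughout. Broadening is a line's width minus its protein-free width, minus the corresponding difference for formate, which removes shimming effects.
4. Regress the ratio of protein-free to observed TSP area against TSP broadening.
5. Multiply each dilution-corrected plasma concentration by (slope × broadening + intercept), using that metabolite's broadening in that spectrum.

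Compare a few results with methanol-extracted aliquots before reporting linewidth-corrected estimates. Distrust factors above about three, and exclude peaks that are unresolved or in slow exchange.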